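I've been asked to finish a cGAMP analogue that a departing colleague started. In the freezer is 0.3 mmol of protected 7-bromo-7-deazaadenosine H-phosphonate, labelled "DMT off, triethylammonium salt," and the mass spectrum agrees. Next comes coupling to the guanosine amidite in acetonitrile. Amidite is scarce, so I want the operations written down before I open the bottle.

I could go straight to activator, but this salt might barely dissolve, and neither extra pyridinium trifluoroacetate nor ethylthiotetrazole would cure that. So I'll keep the acid step, after checking my protecting groups tolerate it. That means 10 minutes with 9 equivalents of dichloroacetic acid and 10 of water in dichloromethane, then 18 of pyridine, evaporation and three dry acetonitrile co-evaporations. I won't wash it or add activator, since leftover pyridinium dichloroacetate probably fills that role. Precedent is slim, so I want to see a clear acetonitrile solution before spending any amidite.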